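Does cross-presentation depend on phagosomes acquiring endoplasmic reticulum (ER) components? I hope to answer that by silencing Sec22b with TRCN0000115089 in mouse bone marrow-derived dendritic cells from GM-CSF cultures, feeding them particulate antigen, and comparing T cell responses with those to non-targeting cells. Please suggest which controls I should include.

Include IRAP and syntaxin 6 stains. Expect this hairpin to nearly extinguish both storage endosome markers at the periphery of your cells, while TAP and LAMP controls look untouched. IRAP loss is sufficient to hasten phagosome maturation and compromise cross-presentation, so a weaker response cannot by itself implicate the ER. Co-stain each marker with Sec22b in both populations, image under identical, unsaturated confocal conditions, and plot it against residual Sec22b per cell. Marked loss in depleted cells signals the confound. Call any defect a knockdown effect until separate evidence ties it to ER delivery.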